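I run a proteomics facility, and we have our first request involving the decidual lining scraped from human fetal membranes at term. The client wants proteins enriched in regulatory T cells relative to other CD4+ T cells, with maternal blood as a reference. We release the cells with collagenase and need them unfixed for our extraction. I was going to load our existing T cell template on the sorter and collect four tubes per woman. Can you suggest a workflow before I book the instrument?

Make a separate template for the tissue. A standard one requires Tregs to be CD127-low, which discards some decidual Tregs. It also tends to select resting conventional cells from a tissue dominated by effectors. Activation proteins common to both lineages could then top your client's list.

1. Stain for viability, CD3, CD4, CD25, CD26 and CD127. You can record PD-1 and TIGIT as well.
2. For decidua, view live CD4+ T cells on CD25 versus CD26. Assign CD25-high CD26-low cells to the Treg tube, including those bearing CD127.
3. Assign CD25-low/intermediate cells to the conventional tube, leaving an unsorted strip beneath the Treg gate. Most should be CD26-positive. Don't trim either population by CD127, TIGIT or PD-1. PD-1-high FOXP3-negative cells have been called regulatory, but their expression profile suggests conventional effectors.
4. For the two blood tubes, use CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells.
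5. Before committing samples, apply the surface panel to spare cells digested in exactly the same way. Fix them, stain FOXP3 and Helios, and overlay the double-positive events on both the CD26 and CD127 plots.
6. Score each proposed Treg gate. Purity is gated double-positive cells over all gated cells. Recovery is gated double-positive cells over all double-positive CD4+ cells. Weigh both across several women, since a very clean gate can still miss many Tregs.
7. After sorting, repeat that stain on a portion of each decidual fraction.

Please keep the pilot even if time is short. The approach has modest support, and not every laboratory sees the same benefit, so confirm it in your membranes and again if you change enzymes. Tell the client that the Treg fraction is an enrichment, perhaps four-fifths pure, and that abundant proteins from contaminating cells will appear in it.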